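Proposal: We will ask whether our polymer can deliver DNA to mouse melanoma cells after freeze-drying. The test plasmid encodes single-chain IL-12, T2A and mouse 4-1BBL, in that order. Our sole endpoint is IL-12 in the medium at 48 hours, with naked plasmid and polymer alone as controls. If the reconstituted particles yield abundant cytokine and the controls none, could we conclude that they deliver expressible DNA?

Review: I paused over the cargo, in which a secreted protein precedes a type II membrane protein in one reading frame. The later product of such a pair can fail to reach the surface, perhaps because the earlier one's export signal interferes with its insertion. For these two proteins, expect very little displayed 4-1BBL alongside roughly normal secretion.

That misleads anyone whose conclusion relies on the ligand being there, and such work calls for the ligand first. Your conclusion relies only on cytokine in the medium. Cells cannot produce the encoded IL-12 without receiving and expressing the plasmid, whatever then becomes of the ligand. The stated result would therefore support your claim. Keep the plasmid and both controls, and run the 48-hour assay as proposed.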